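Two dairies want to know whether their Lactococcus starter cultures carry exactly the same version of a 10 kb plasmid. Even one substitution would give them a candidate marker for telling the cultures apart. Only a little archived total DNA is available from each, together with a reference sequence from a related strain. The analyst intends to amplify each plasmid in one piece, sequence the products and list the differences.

Every PCR strand begins with an oligo, and later cycles copy that oligo. Reads from a product's ends therefore report the primers. With back-to-back primers, both plasmids will appear identical over about 50 bases, whatever they originally contained.

To expose those bases, the product must cross each site again. Take a circle of length L and nonoverlapping, inward-facing primers whose 5′ ends span d bases. Ending at the first encounter with the reverse site gives length d. Passing it, circling through the forward site and ending at the second encounter gives L + d, with both sites represented internally.

Competition would seem to eliminate the longer product, yet PrimeSTAR GXL makes it nearly as efficiently as an outward-primed product. Choose d near 130 bp and gel-purify the expected 10.13 kb band. Sequence, assemble, trim terminal oligos and merge the overlap. Call each site from reads extending beyond its primer's 5′ end, then compare the complete circles.

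Mismatch recovery under the primers is inferred rather than directly tested, so check mixed or decisive calls there with a flanking amplicon.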